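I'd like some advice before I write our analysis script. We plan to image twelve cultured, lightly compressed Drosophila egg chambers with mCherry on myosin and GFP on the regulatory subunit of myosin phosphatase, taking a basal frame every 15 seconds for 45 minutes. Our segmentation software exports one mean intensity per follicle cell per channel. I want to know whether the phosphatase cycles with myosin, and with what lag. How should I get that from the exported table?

Your table holds only one phosphatase value per cell per frame, and that average hides the cycle you want. In these cells the subunit rises and falls where myosin accumulates, with the same period and about a minute later, while its mean over the basal outline stays almost level. Myosin's pulses do survive averaging, so the table could easily persuade you that only myosin cycles. Have the script return to the images.

1. Define a small medial region on each cell's myosin patch. This step matters most. A reasonable first attempt is to register the cell on its centroid, average mCherry over time, and put a square inside the half-maximum contour of the brightest medial patch.
2. Extract both channels from that square, keeping its position fixed within the cell. Plot them beside your exported means, and repeat with smaller and larger squares to test the sensitivity to size.
3. Correct every trace for bleaching and divide it by its own mean.
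4. Autocorrelate each local trace. The first peak after zero lag gives its period.
5. Calculate corr[myosin(t), phosphatase(t + τ)] from the local traces. The τ with the highest correlation is your lag, and a positive value puts the phosphatase second. One minute will span four of your frames.
6. Run an inert fluorophore through the same analysis to detect contraction or focus artifacts. Also compare the GFP pattern with antibody staining at different stages of a pulse.
7. Integrate GFP inside the patch and across the remaining basal surface. If, as is likely, the level mean comes from losses elsewhere on that surface, the outside should lose about what the patch gains. If the patch instead takes a little protein from the cytoplasm, that matching loss need not appear.

Take your lag from the square in either case, and call the change local enrichment unless step 7 balances well enough to call it redistribution.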